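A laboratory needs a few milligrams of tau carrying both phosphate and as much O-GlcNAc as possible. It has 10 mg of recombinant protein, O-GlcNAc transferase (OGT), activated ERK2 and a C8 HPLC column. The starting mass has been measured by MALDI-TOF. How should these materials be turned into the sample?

The usual approach is to phosphorylate first, since heavily phosphorylated tau accepts about 1.4 times as much sugar, but this forfeits enrichment.

Final occupancy depends on what OGT attaches and what you can select afterward. OGT leaves a mixture, which C8 partly sorts through the sugar's small retention shift. After phosphorylation, expect no detectable sorting, probably because the many phosphoforms mask that shift.

If unmodified tau gains g sugars, phosphorylating first therefore gives about 1.4g. Glycosylating first gives Eg, where E is the enrichment factor of your pool, and lets you recycle the remainder. ERK2 adds about as many phosphates either way, so it belongs last.

Incubate tau with OGT and UDP-GlcNAc for three days at 31°C. Heat, centrifuge and collect narrow C8 fractions. Divide each fraction's mass gain by 203 Da to count sugars. Keep the rich fractions, then desalt, reglycosylate and refractionate the poor ones. Combine the rich pools, desalt and phosphorylate.

The net advantage is not well quantified, so measure E as the pool's sugar count divided by the crude count.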